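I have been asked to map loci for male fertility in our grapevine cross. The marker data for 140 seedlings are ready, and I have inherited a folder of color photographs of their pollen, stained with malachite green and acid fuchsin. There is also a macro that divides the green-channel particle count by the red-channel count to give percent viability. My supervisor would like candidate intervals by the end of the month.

First I must set the two minimum areas separately, from hand-measured grains: red below the smallest aborted grain, and green just below the smallest viable grain in the family. Some genotypes carry fuchsin-stained blobs on viable pollen, probably leaked cytoplasm, which register only in green. With one low cutoff, f counted blobs per viable grain multiply viability by (1 + f). If that tendency segregates, I could map a convincing locus for blob formation. I cannot assume the effect's size, so before mapping I will check overlays and hand counts, starting with seedlings whose scores drop most.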